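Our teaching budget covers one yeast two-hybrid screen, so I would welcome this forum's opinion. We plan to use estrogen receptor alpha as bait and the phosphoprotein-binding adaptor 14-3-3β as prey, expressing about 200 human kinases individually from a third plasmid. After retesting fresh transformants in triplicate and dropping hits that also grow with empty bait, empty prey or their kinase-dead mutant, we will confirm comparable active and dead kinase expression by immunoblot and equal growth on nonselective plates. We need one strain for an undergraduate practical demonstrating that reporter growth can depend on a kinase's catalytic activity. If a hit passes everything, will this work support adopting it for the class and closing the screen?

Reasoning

The most obvious way to get a misleading hit with estrogen receptor alpha is through its own activation domains. Two-hybrid logic needs a bait that is quiet by itself, and phosphorylation can strengthen the receptor's ability to activate transcription without any prey. A kinase doing that would also give growth with empty prey, however, so you would discard it. One that switched on the reporter independently of the receptor would likewise fail your empty bait test.

The active and dead strains might instead differ for reasons other than catalysis. An inactivating mutation can destabilise a protein, but your immunoblot would reveal that. A kinase acting simply as a physical bridge should generally still work when dead, and would be dropped. Human kinases can also affect yeast fitness, but equal growth on nonselective plates makes that a poor explanation for a clear difference under selection.

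With about 200 candidates, you could pick up a spontaneous reporter mutant or a colony with unusual plasmid copy number. Such accidents belong to individual colonies, so they are very unlikely to recur in three fresh transformants while consistently sparing the controls. That retest also demonstrates the reproducibility your practical needs.

What remains unknown is which protein gets phosphorylated. The kinase might create a 14-3-3 docking site on the receptor, modify the adaptor, or act through a yeast protein. That would matter if you were claiming a direct substrate or an interaction in human cells. In every one of those cases, though, reporter growth still depends on the kinase's catalytic activity, which is exactly what you want the students to see.

So yes, a hit that passes everything will support adopting the strain and closing the screen. I am confident of that, because the comparison between active and dead kinase tests your teaching claim directly, and your other controls cover the plausible alternatives. You need only one working example for the class, so go ahead as planned.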